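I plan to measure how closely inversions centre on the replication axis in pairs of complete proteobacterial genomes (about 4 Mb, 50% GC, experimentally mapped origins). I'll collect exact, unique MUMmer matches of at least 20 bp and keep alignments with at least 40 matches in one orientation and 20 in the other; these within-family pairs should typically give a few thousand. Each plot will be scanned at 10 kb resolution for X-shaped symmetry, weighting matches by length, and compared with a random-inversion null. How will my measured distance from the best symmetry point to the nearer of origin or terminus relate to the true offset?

Let's first ask how much of our plot could be accidental. Two 4 Mb genomes offer about 1.6 × 10^13 position pairs, and a 20-mer matches with a probability of about 10^-12. That gives us roughly 10 to 15 chance matches per orientation. Against a few thousand matches, they contribute around 1%, and less after length weighting. They are also scattered, so they cannot build a competing diagonal. They could matter near our 40/20 cutoff, but hardly in a typical pair.

Now we can draw the geometry. An inversion centred at c sends x to 2c − x. On a circle, centres half a genome apart give the same reflection, so taking the nearer of origin or terminus handles that ambiguity, provided they are roughly opposite. Because our distance cannot be negative, localisation error will push a true zero slightly upward. The grid contributes about 5 kb at most, with extra blur from insertions and deletions.

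We should therefore expect the measured distance to track the true offset of the dominant symmetry axis, without appreciable distortion from chance matches. For a clear X that beats the null, offsets well above a few grid steps should be recovered, while those around 10 to 20 kb are effectively indistinguishable from zero.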